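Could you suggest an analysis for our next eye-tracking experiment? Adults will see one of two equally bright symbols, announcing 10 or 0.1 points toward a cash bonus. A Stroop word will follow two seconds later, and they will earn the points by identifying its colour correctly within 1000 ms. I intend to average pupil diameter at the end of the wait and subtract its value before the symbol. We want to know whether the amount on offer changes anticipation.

In this task, pupils widen faster around target onset when the reward is large, yet pre-target diameter against a pre-cue baseline shows no reward effect. Your intended measure would lead you to the wrong conclusion.

Align the recordings to the word and average them for each participant at each reward level. Fit a straight line to every average from −700 to +300 ms, then compare the slopes within participants. Expect a moderate to large effect. Your symbols are already matched, but balance ink colours too, so that light responses cannot imitate it.

Next, refit with the window ending at 0 ms. An effect that survives precedes the word, and you can keep the full window. If it disappears, verify that the targets match before describing it as preparation.

Diameter within 50 ms of onset also reveals the effect when referenced to the 500 ms before the word, so the benefit may come from a closer baseline and later samples. Register slope as your primary outcome and make your original average secondary.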